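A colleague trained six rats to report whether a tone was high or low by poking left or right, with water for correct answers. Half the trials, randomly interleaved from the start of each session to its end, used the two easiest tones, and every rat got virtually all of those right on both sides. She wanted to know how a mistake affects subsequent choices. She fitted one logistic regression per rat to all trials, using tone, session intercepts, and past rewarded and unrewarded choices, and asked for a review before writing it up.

One regression over all trials is the natural first choice, and here it is sound. It misleads when animals spend stretches ignoring the stimulus and favouring one side, which can make switching after errors look like repeating. Error weights then stay positive across lags, repetition grows over consecutive errors, and a latent-state model should separate the trials first. But such stretches would spoil about half the easy trials within them, and these rats miss virtually none. She should keep her fit and report the weights with intervals across rats.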